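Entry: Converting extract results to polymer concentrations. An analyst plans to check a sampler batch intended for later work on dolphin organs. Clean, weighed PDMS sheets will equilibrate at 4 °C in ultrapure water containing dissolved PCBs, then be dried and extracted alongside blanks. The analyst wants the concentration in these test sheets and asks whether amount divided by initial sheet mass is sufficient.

Divide the blank-corrected PCB amount by the initial dry sheet mass, as planned. That calculation reads high when sheets sit in tissue homogenates, where they absorb lipid carrying additional contaminants. Such work calls for weighing before and after exposure, because an organ's fat content is a poor guide to the gain.

These test sheets will contact only ultrapure water and dissolved PCBs, which leaves no lipid for them to absorb. Report C = A / m, with A the blank-corrected amount and m the initial mass, and apply no lipid correction.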